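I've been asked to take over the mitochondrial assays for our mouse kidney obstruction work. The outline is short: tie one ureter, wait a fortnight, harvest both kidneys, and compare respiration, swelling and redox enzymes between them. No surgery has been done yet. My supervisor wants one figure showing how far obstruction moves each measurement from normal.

I should add sham-operated mice, with surgery and harvest on the same schedule. The figure needs a normal baseline, and the untied kidney may not provide one. After a fortnight of extra filtration and shared circulating signals, its mitochondria can be substantially impaired.

Since tied − untied = (tied − sham) − (untied − sham), shared damage disappears from the planned comparison. More replicates won't bring it back.

I'll prepare the three groups together at matched protein concentration and plot all three differences with confidence intervals, pairing within mice. For each endpoint, the untied side counts as normal only if its interval against sham excludes a change I'd care about. That includes increases, because antioxidant enzymes may compensate.

Respiration gets both pyruvate plus malate and succinate plus rotenone. Swelling gets raw absorbance at 520 nm beside the fractional drop, with EGTA, cyclosporin A and recovery checks.

The evidence is too narrow to predict how affected our untied kidneys will be. Our own shams will tell me whether similar sides are both well or both impaired.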